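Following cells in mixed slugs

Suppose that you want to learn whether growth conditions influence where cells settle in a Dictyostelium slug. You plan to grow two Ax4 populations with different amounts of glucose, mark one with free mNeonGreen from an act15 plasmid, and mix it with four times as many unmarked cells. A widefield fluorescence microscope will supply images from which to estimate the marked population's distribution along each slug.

A mixing experiment assumes that marked cells remain visible. In Ax4, unfused mNeonGreen expressed from a plasmid can label growing cells well yet remain detectable in very few slug cells. On any microscope, a marked cell that has gone dark looks like an unmarked neighbor, so fading could be mistaken for exclusion from the slug.

For a new marker, use Achilles, which remains bright in slugs under act15. Not all laboratories obtain the same result with mNeonGreen, so test an existing line before abandoning it.

1. Introduce 1 μg of plasmid by electroporation, and grow the cells under selection in HL5 at 22°C.
2. Prepare the marked line on its own, so that unmarked cells cannot account for dark regions. Prepare untransformed cells separately.
3. Wash each in 12 mM KH2PO4, 8 mM Na2HPO4, pH 6.5. Adjust to 2 × 10^7 cells/mL and place 5 μL drops on 2% agar.
4. Allow about 15–24 hours for slugs to form. Fill one or two 50 μm spacer rings on a coverslip with liquid paraffin, and lay the excised agar face down on top.
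5. Using 488 nm excitation and a 525/50 filter, photograph growing cells and about ten complete slugs. Hold illumination, exposure and gain constant, and subtract the untransformed background.
6. Assess fluorescence throughout each slug. This is the decisive step, as a scattering of bright cells does not show that the population is still labeled.

Retain a marker that stays bright with the expected diffuse distribution inside cells. If it fades, repeat the test with Achilles in the same vector, since a free fluorophore has no fusion order to reverse. If both fade, inspect the promoter, plasmid and optics. Once the unmixed slugs stay labeled, prepare the mixtures and measure fluorescence from front to rear.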